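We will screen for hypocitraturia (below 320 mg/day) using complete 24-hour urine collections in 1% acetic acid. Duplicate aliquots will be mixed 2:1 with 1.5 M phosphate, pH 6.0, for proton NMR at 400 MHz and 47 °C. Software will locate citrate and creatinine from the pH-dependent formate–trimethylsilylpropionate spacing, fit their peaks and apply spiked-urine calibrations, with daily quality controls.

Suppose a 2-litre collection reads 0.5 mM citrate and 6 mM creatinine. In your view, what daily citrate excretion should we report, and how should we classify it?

Let's do the arithmetic first. We have 0.5 mmol/L in 2 litres, so 1.0 mmol of citrate, or about 192 mg as citric acid. Creatinine comes to 12 mmol, about 1.36 g, which is plausible for a complete adult collection.

Now suppose we classified this person wrongly while the daily controls passed. True citrate would have to be at least 0.83 mM, so we must have missed 40% of it. What could the controls fail to see?

If they lack preservative, one candidate is the acetic acid. At 1% it is about 175 mM, or 115 mM in the tube, against 500 mM phosphate. That can pull the pH down by several tenths of a unit and move both analytes. But formate sits in the same tube and reports the pH shift, which is how the software finds the peaks, and moving a peak does not change its area. The large acetate singlet lies near 2.0 ppm, roughly 200 Hz or more from citrate at about 2.5 to 2.8 ppm, and farther still from creatinine. Its tail might slightly tilt the baseline, but erasing 40% of citrate would take a gross fitting failure, visible in the spectrum.

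Working further back, bacteria could have consumed citrate in the jug, which no instrument control would reveal. However, the acid is there to suppress that growth, so such a large loss is unlikely. Finally, could we have lost the buffer dilution factor? Spiked urines prepared the same way already account for it, and even a missed factor of 1.5 would bring us only to 288 mg.

None of these is likely to carry us across the threshold. We report about 190 mg/day (1.0 mmol/day) and classify the collection as hypocitraturic, well below 320 mg/day.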